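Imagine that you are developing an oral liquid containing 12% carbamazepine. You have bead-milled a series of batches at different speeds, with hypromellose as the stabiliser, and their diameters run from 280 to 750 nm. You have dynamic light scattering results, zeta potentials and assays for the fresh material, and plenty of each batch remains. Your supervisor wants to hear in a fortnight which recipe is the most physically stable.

Think about where a Z-average comes from. You take a drop, dilute it, and measure light scattered by the prevailing particles. A few long needles may settle or never reach the cuvette, so size and polydispersity can hold steady while crystals grow. Zeta potential and redispersion tell you about aggregation and caking, and assay counts drug of any size.

Why would needles grow? Solubility follows S/S₀ = exp(2γV/rRT), with bulk solubility S₀, interfacial energy γ, molar volume V, radius r, gas constant R and absolute temperature T. Small particles dissolve and feed large ones, faster when warm. Your 280 nm favourite could be your worst batch.

So go to the microscope before you rank anything. Redisperse each fresh batch, mount it undiluted, and keep the slide from drying. Photograph a fixed number of fields at 200× and 500×, scoring needles longer than 2 µm as present or absent. Positive batches are initial failures, and they stay out of the storage analysis.

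Seal the others, hold them for ten days at room temperature and at 40 °C, and look again. Run light scattering alongside, diluting with drug-saturated solution filtered at 0.1 µm. If you see needles, reject the batch, however good its numbers. Choose among the survivors, then confirm on independent preparations and in the final liquid. If nothing survives, try gentler milling and more hypromellose.

Given enough passes and failures, fit ln[p/(1−p)] = a + bd for each condition, where p is needle probability and d is initial diameter. Report the midpoint, −a/b, with its uncertainty. A negative b means finer is riskier.

The evidence for this screen is narrow, so borrow nobody's size cutoff. Ten clean days do not establish shelf life. And if you skip the microscope, you may say only that mean size changed little and crystal growth was not assessed.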